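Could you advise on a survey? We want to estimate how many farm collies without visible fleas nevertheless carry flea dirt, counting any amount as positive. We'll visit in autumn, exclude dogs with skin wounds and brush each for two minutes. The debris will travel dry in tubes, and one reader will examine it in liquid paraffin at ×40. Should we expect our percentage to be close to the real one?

Your definition counts the very smallest amounts, yet your reader must pick them out by sight from a mass of other material. Wherever that is required, the faintest cases are liable to be recorded as zeros, probably because an isolated particle attracts so little attention. Such errors accumulate on one side, and enrolling more subjects doesn't cancel them.

For you, the faint case is a collie with a couple of dark red fragments mixed into soil, chaff and scale. Expect your percentage to be low, making hidden flea exposure seem rarer than it is. Microscopy of half a sample can miss something approaching half of the positives obtainable when the rest is tested on wet paper, though an undivided mount may miss fewer. Don't use that as a correction factor, because the evidence is narrow and true sensitivity is unknown.

Paper has the higher yield on such samples, probably because water draws the blood out into a visible halo. As your material arrives dry, you can easily do both. Take out the hair and divide each tube's contents in two. Put one share on white blotting paper with three drops of water, leave it drying for ten minutes, tap away the solids and look for reddish halos. Mount and scan the other share as planned. Keep bloody crusts out, since they also stain, and base your estimate on the dogs positive by at least one method.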